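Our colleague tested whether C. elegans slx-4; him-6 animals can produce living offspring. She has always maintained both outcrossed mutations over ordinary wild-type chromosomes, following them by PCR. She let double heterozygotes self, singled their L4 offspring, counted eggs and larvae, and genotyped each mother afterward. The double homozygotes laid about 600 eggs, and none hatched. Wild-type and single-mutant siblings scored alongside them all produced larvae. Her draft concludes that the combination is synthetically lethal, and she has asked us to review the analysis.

A hatching fraction can reflect how the mothers were obtained as well as their genotype. The concern arises when homozygotes come from a balanced stock. For example, mus-81; him-6 and slx-1; him-6 appear completely inviable when derived from nT1 stocks, yet give some living progeny through hT2. A zero from one balanced stock therefore needs confirmation by another route.

Here, the mutations were kept over wild-type chromosomes and the mothers were identified by PCR. There is no parental balancer to influence the result, so she has no reason to rebuild the strain with one. The ordinary analysis applies.

1. Match each plate to its mother's genotype, and include every confirmed double homozygote that laid eggs. This prevents the outcome from deciding which animals count.

2. Confirm that eggs had at least a day to hatch after the mother was removed, so that slow development was not scored as death.

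3. Calculate viability as eggs hatched divided by eggs laid for each genotype. Give the number of mothers as well as the number of eggs.

4. Multiply the two single-mutant viabilities to obtain the expectation under independence. Multiply that fraction by 600 to find the expected number of larvae, and compare it with the zero observed. An expectation well above zero supports a synthetic interaction.

5. State the detection limit. With no survivors among n eggs, the approximate 95% upper bound is 3/n, which is 0.5% here. This treats eggs as independent, so it is somewhat optimistic when they come from few mothers.

6. Report the alleles, the outcrossing and the derivation from genotyped heterozygotes. As with any genetic interaction, a second allele would strengthen the assignment to these genes.

Her reading is sound and agrees with the known behavior of slx-4; him-6. She can report synthetic lethality, with no viable progeny detected, and proceed with the manuscript.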